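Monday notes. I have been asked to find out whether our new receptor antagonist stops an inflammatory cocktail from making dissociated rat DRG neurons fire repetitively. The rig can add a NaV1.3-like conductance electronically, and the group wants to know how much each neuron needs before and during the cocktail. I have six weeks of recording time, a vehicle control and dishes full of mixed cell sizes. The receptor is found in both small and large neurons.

My instinct is to patch small cells because many are nociceptors. But I am measuring distance from a tipping point, and they are nearly there already. Larger cells start further off and end up in about the same place, so their threshold should drop by half or more. Choosing small cells could leave me a quarter of the signal and no way to see block.

1. I will take neurons above 30 µm that spike transiently and turn repetitive with added conductance. Some will destabilise the clamp first, so I need extras. Any small cells get their own analysis.
2. I will fix temperature and channel kinetics, and return the membrane to −65 mV each time, since the cocktail depolarises it.
3. I will find rheobase to within 50 pA using two-second steps, then raise conductance, rechecking rheobase, until I get more than three spikes. Two or three can be an inconsistent transient response. That conductance divided by capacitance is g*.
4. I will repeat this in the same cell during the cocktail, at its new rheobase. If it is repetitive without my help, g* is zero and the cell counts.
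5. I will compare Δ = g*(before) − g*(during) between antagonist and vehicle, adjusting for baseline. Log ratios cannot handle the zeros.

For 80% power at the 5% level, I need about 16 × (SD/(fΔ))² cells per group, where f is the fraction blocked. Assuming Δ = 0.15 nS/pF and SD = 0.09, detecting half block takes about 23. Eight would reveal only a large effect.

Those expectations rest on little evidence, so I will begin with a vehicle pilot for the shift and its variance, plus recordings without cocktail for drift. Unchanged rheobase or input resistance will not disqualify a cell, because g* can fall regardless. My conclusion will cover acute effects on this readout in larger neurons, and will not imply that small ones are unaffected.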